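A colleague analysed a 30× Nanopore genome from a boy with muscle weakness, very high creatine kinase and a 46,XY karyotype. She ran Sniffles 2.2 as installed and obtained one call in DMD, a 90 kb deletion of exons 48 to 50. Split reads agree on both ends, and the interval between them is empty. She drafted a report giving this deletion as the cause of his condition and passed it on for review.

DMD is on the X chromosome, and this boy has only one X. A single deletion therefore accounts for his only copy of the gene.

One call would deserve suspicion in an autosomal recessive disorder. There, Sniffles can report a deletion on one homologue while its coverage filter rejects a bigger event on the other, so an affected person looks like a carrier. Such a genotype stays open until depth has been examined and calling repeated with looser limits. Here there is no second homologue whose status could change the interpretation.

Her approach is sound. The split reads define the junction, and the empty interval is what a hemizygous loss should produce. Removing exons 48 to 50 disrupts the reading frame, which fits the clinical picture. She should check the coordinates and transcript nomenclature, complete the laboratory's normal confirmation, and issue the finding as a hemizygous pathogenic deletion, with counselling and testing offered to the family. Neither retuning the caller nor phasing is needed.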